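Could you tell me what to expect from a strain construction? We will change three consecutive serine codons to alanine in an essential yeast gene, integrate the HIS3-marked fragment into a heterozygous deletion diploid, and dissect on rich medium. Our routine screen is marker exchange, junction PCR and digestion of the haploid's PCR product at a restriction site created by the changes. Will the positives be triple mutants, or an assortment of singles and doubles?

Expect triple mutants. An assortment is a fair concern whenever several edits enter a cell that retains the unedited gene. With substitutions spread over a long coding region, some can vanish while others stay, probably through recombination or repair with the intact chromosome, and the resulting haploids may look misleadingly healthy.

That separation needs an exchange or repair tract to end between the edits. Yours occupy just nine bases, which leaves very little room, so they should almost always be kept or lost together. A clone that lost the cluster would also fail your routine digest.

Build the strain as planned. Take marked haploids that give the right junctions and digest, and compare their growth with that of their wild-type sisters.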